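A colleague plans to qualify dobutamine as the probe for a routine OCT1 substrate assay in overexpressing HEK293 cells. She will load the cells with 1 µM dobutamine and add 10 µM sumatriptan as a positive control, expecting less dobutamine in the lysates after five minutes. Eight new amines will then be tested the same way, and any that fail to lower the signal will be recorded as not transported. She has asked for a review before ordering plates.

The detail that stands out is sumatriptan as the positive control for dobutamine release. Under these conditions it moves the signal the opposite way, leaving about twice as much dobutamine from 2 to 10 minutes, although it is a substrate and is well below its uptake Km. The likely cause is inhibited export through OCT1. Her rule would reject her own control and could misclassify the amines too.

She should measure each pair's efflux without presuming a direction. After 60 minutes of loading at 1 µM, the cells get two washes in 37 °C buffer, followed by buffer alone or 10 µM partner. Samples at time zero and within the first minute check equal loading and early loss. Results at 2, 5 and 10 minutes should be expressed as treated-to-buffer ratios of remaining dobutamine.

The plan also needs empty-vector cells preloaded to a similar level. She should assay cells and buffer from both lines at 0 and 2 minutes, with and without partner. If only the OCT1 line slows, the effect depends on OCT1, though perhaps just for the partner's entry. If both slow, another route is indicated. An amine that speeds OCT1-dependent release can be read as trans-stimulating.

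Switching to uptake inhibition would not rescue the control, because sumatriptan does not inhibit dobutamine uptake. Any such tests on the amines should begin at 2 µM probe and 20 µM partner and be repeated with roles reversed. She should calculate percent inhibition as 100 × [1 − (treated − empty vector)/(untreated − empty vector)] and retain negative values. These indicate enhanced accumulation, which merits an efflux test and confirmation over 0.3 to 50 µM of both compounds.

I recommend dropping sumatriptan as the control for faster release and measuring direct uptake of every negative amine before recording it as not transported.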